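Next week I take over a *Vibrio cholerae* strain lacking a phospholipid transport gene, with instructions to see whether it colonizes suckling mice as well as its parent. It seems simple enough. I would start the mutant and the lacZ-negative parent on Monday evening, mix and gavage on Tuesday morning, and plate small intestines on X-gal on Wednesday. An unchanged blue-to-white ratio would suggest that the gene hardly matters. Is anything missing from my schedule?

Tuesday needs growing cultures too. Monday's tubes will be stationary, and a *V. cholerae* envelope mutant that colonizes pups almost normally in that state can lag roughly 50-fold from exponential phase. I will subculture both strains in LB at 37°C, harvest at an OD600 of 0.2 to 0.3 and dilute 1:100, while diluting the overnights 1:1,000. Each phase gets its own 1:1 mixture, input plates and mice. I will compare their output-over-input indices before judging the gene, so today I am reserving a second group of pups.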